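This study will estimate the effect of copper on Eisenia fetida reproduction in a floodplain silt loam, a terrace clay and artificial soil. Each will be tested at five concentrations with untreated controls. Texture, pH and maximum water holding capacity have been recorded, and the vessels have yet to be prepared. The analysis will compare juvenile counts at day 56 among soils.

Juvenile counts arise from both chemical exposure and water availability, which depends on matric potential. The standard 40–60% of capacity is adequate for artificial soil, whereas clay may remain below −1,000 hPa and inhibit breeding.

Soils will therefore be compared at one potential, that of artificial soil at 55% of capacity, anticipated near −40 hPa (pF 1.6). Water additions will be derived from each soil's measured retention curve. Resulting settings of around 65–80% in the natural soils will be retained and reported. Because this target has limited validation, control counts will be compared before copper effects are modeled.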